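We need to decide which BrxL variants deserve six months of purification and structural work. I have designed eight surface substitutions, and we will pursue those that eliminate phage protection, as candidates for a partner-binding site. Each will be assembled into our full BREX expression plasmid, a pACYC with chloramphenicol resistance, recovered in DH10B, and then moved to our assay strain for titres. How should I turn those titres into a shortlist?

Your shortlist depends first on which cells receive the assemblies. A general cloning strain may tolerate active BREX poorly and return plasmids with inactivating changes elsewhere in the operon. Since you are choosing variants for loss of protection, you could spend six months on harmless substitutions that happened to sit in broken plasmids.

1. Establish a suitable host before building the panel. Use your assay strain if the wild-type plasmid stays intact and restricts phage there. If you have no such strain, put a wild-type assembly into several and compare the fractions of intact, active clones. Evidence on host tolerance is sparse, so trust this check over a strain's genotype or competence.
2. Create and verify each substitution in a plasmid containing only brxL.
3. Amplify each variant gene, plus two overlapping fragments covering the rest of the operon plasmid. Gel-purify and join the three pieces. Include a reaction with unedited brxL.
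4. Put every reaction straight into the chosen host, dropping the intermediate DH10B step. After recovery, select with 25 µg/mL chloramphenicol.
5. Obtain whole-plasmid sequences from several colonies per variant. Admit only clones whose sole change is the intended one, and bank them in that host.
6. If different disabling changes keep turning up, change hosts before picking more colonies. Suspect intolerance when the unedited control is also damaged, the substitution when only that variant is damaged, and a primer or template when one error recurs.
7. Run at least three biological replicates of the plaque assay, including wild type, empty vector and a brxL deletion. Calculate fold protection as the titre on empty vector divided by the titre on the test strain.

Confirm that deleting brxL reduces protection against your phage. Then shortlist verified variants that consistently resemble the deletion. Check their expression and folding before interpreting them as a binding site.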